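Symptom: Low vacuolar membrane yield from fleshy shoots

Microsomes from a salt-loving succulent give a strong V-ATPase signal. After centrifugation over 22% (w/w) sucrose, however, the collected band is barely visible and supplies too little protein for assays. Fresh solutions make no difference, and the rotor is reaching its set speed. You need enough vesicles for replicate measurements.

Most people first grind more tissue, but that loses the same proportion. The tonoplast may be sinking through the step. In Salicornia bigelovii shoots, its estimated density is 1.11–1.13 g/mL, equivalent to 26–31% sucrose. Other species need checking individually, so blot your pellet.

To recover it, separate fresh microsomes on continuous 20–45% sucrose for about 14 hours at 100,000 × g and 4°C. Measure sucrose, V-ATPase and contaminant markers across twelve fractions. Rebuild your steps slightly lighter and slightly denser than the V-ATPase peak, then collect the band where they meet.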